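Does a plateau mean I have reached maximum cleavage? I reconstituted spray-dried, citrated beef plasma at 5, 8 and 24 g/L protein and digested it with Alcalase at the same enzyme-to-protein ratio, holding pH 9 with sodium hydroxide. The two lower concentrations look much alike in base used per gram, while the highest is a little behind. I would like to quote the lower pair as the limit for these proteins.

Both could be equally suppressed. Dialysable components of citrated plasma can cut hydrolysis by roughly a third at such concentrations, and adding water removes none of them.

Save some stock and dialyse the rest against chilled distilled water in 14 kDa tubing. Refresh the bath until it keeps reading about 1 µS/cm. Quantify protein again to set your dilutions and enzyme amounts, then compare both stocks at 5 and 24 g/L. The evidence covers only one plasma source, so this comparison matters. If the dialysed stock goes further, your plateau was not the proteins' limit.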